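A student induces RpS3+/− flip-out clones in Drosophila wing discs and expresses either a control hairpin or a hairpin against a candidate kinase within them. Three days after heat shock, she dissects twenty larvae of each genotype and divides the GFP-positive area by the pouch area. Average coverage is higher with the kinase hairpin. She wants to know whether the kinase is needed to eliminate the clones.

Start with what enters her average. Each disc comes from a male or a female, and Minute clones cover substantially less pouch in males. With male fraction p and sex-specific means M and F, expected coverage is

C = pM + (1 − p)F = F − p(F − M).

Suppose the hairpin does nothing, so both genotypes share M and F. Subtraction leaves

C(knockdown) − C(control) = [p(control) − p(knockdown)](F − M).

Because F exceeds M, having fewer males in the knockdown sample produces a false rescue. Moving FLP to an autosome does not remove the gap, and neutral clones cannot calibrate it because they lack it. The term vanishes when she sexes larvae and compares within one sex. Controls must share the heat shock, since batches also shift coverage.

The remaining difference still combines growth and death. She should therefore calculate apoptotic losers divided by all losers within 8 µm of winners, using full-depth stacks, and repeat this for clone centres. Border death shows no detectable sex difference. Since the evidence comes from one laboratory, she should estimate F − M in her own siblings.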